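Two-colour imaging is meant to show how well two peptide building blocks mix within a fibre. Each receives its own dye, and the overlap is scored. Yet exchanging the dyes can change the score, even with sparse labelling, probably because each dye disturbs each building block differently.

Microscopy of lipid II, a bacterial cell-wall precursor, has a related weakness. A dye on its peptide stem lets the antibiotic teixobactin gather it into visible patches, but a fungal defensin produces patches only when the dye is moved to the tail. The stem label probably obstructs it. In both cases, a label's effect depends on the molecules around it.

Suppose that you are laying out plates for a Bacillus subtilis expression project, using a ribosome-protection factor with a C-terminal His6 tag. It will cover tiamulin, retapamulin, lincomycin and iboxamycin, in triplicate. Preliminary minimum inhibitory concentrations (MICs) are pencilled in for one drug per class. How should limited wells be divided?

Here the tag corresponds to the dye, and each drug presents a new combination. The tagged end meets the ribosome and may interfere there. Unlike the fibre bias, this one has a known direction: resistance is equal or lower. Tiamulin resistance can be intact while resistance to its relative retapamulin falls eightfold, so replicating tiamulin alone would leave you confidently overdosing.

1. Assign wells to the parent, tagged strain and knockout on all four drugs.
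2. Economise by tailoring concentration ranges. Centre the tagged series about fourfold below the parent's MIC, and reach at least 32-fold below.
3. For each drug, calculate parent MIC over tagged MIC, and tagged MIC over knockout MIC. Repeat any single twofold difference.
4. Accept partial loss if protection stays well above the knockout throughout.
5. Use the tagged strain to set exposures and as the reference for its derivatives.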